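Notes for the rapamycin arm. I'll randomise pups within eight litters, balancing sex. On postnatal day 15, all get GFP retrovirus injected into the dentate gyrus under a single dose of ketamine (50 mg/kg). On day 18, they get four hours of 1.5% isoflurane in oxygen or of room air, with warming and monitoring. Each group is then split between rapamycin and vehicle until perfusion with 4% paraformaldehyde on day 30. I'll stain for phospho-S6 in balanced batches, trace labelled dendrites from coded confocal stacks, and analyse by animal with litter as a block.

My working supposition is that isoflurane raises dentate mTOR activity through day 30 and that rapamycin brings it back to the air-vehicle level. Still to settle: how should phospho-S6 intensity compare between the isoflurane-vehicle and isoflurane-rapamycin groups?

Phospho-S6 should be clearly lower in the isoflurane-rapamycin group than in the isoflurane-vehicle group. On my supposition, it will sit near the air-vehicle level while the isoflurane-vehicle signal stays elevated.

S6 is phosphorylated by S6 kinase downstream of mTORC1, which rapamycin inhibits. Dosing continues until perfusion, so the inhibition will still be in place when the tissue is fixed.

Ketamine can also stimulate mTOR signalling, but every pup receives the same single dose, three days before exposure and fifteen days before perfusion. It clears within hours, and any lingering effect would be shared by all four groups. To hide an isoflurane effect it would have to hold the pathway near its ceiling for two weeks, which is implausible, and even then rapamycin would lower the signal.

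Randomisation within litters and balanced staining batches keep litter and processing differences out of the contrast, so I will read lower per-animal intensity as rapamycin suppressing dentate mTORC1 activity.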